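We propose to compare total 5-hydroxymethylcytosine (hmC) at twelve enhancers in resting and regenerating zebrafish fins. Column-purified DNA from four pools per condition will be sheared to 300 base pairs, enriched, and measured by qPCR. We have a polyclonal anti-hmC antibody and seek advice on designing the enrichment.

Your total depends on one reagent recognising a target in several surroundings. When recognition needs a particular context, other forms seem absent. Searches for paired transcription factor sites fail this way: tight spacing can change one half's preferred sequence, hiding even the commonest pairing.

At CpGs, hmC can face plain C, methylcytosine (mC) or hmC. Replication creates hmC/C, so missing that pairing would exaggerate any loss in growing fins. One polyclonal binds short hmC/mC and hmC/hmC duplexes but barely binds hmC/C, even when concentrated. It also barely binds mC/mC, so a cross-reactivity test gives no warning. For your antibody this is only a suspicion, which gel shifts comparing matched hmC/C and hmC/mC duplexes would test. Since you want hmC regardless of partner, fully denature the DNA before immunoprecipitation and include an IgG control.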